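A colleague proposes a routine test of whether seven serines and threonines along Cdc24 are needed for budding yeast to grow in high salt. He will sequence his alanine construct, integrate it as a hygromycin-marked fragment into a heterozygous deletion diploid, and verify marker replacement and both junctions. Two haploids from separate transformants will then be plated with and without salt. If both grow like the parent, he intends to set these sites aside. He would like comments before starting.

The plan never reads the substitutions in the strains being plated. Despite correct marker replacement and junction PCR, multisite CDC24 integration can yield haploids with one or both of the most 5′ sites still wild type. He could be dismissing residues he hasn't tested.

He should sequence the full allele from both haploids' genomic DNA and match it to his construct. For recurring losses, a centromeric plasmid is workable, and its haploids need the same sequencing since improved retention hasn't been established. I would approve the salt assay for any strain with seven confirmed alanines.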